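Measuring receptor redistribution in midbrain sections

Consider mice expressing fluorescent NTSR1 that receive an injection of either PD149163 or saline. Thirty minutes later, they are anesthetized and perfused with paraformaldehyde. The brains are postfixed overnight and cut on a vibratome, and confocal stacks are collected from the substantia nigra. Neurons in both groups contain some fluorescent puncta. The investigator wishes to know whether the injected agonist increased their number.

The appropriate analysis is a direct comparison of the two groups. Code the images to conceal treatment, set one size range and intensity threshold for puncta, and count them in neurons sampled at matched anatomical levels. Average the counts for each mouse, then report the difference between agonist and saline animals with its confidence interval.

Tissue that is cut alive needs an extra precaution. Slicing probably releases endogenous peptide, which can draw NTSR1 off the membrane before the first image and shrink the apparent effect of an agonist added later. Acute slices are therefore recovered in the reversible antagonist SR48692 at 1 μM and moved to drug-free solution only for imaging.

Here, however, the brains were fixed before they met the blade. Fixed neurons cannot internalize receptors, so sectioning cannot have driven uptake, and an antagonist in the collecting buffer would accomplish nothing. The puncta in saline animals are simply the background against which the drug effect is measured. The sections can be analyzed as they are.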